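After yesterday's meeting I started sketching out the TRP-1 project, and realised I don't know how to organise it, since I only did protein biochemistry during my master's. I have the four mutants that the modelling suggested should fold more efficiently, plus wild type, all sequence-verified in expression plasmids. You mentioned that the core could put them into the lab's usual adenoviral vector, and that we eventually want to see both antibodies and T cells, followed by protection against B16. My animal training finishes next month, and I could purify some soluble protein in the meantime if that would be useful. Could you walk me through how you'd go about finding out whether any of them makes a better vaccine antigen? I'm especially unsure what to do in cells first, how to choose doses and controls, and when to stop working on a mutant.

I'd use cells to choose two mutants, compare those with wild type at limiting vaccine doses, and take only the best into B16. Better folding may help antibodies without helping T cells, so measure both.

Start with three independent HEK293T transfections, including empty plasmid and a transfection marker. Measure total protein by western blot, and surface and permeabilised staining with TA99, remembering that much TRP-1 is intracellular and mutations could alter antibody binding. Endo H resistance and a cycloheximide chase will show ER exit and stability. Check that the mutations spare known epitopes, and whether your sequence is mouse or human, because mouse TRP-1 is a self antigen and wild type may barely immunise.

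Do purify the wild-type ectodomain, from mammalian or insect cells, as your ELISA antigen. Melting temperatures for the mutants would also test the modelling, and spare protein can be kept for immunisation. Order the wild-type vector now, since production takes weeks, and have all the final stocks titred together.

In C57BL/6 mice, pilot wild type at 10^7, 10^8, 10^9 and 10^10 particles intramuscularly, four per group. Choose a dose giving a clear but submaximal response, since saturation hides improvements, or the top dose if little responds. Then compare mutants, wild type and empty vector with about eight mice each. Measure blood T cells around day 14 using wild-type peptides, and antibodies before immunisation and at four weeks.

If a mutant and wild type give equally good responses, compare them in a weaker format before dropping it. Adenovirus can hide an advantage even at low doses, possibly because each transduced cell still makes ample antigen. Try priming and boosting with 1.5 µg of mRNA in lipid nanoparticles intramuscularly or, for antibodies alone, 5 µg of your protein in squalene emulsion adjuvant. Pilot wild type first to check that it responds.

For protection, use the adenoviral vaccines and give ten to twelve mice per group about 10^5 B16-F10 cells subcutaneously four weeks after vaccination, keeping both controls and measuring blind to approved humane endpoints. Confirm first that your B16 stock expresses TRP-1, and record any coat depigmentation, which suggests broken tolerance.

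Write your stopping rules down beforehand. I'd drop a mutant if it repeatedly shows no gain in folding or expression, induces responses only to its own altered sequence, or fails to improve either immune readout about twofold in two experiments, including the weaker format after a tie. Keep one that wins reproducibly there and is no worse in adenovirus. If all four look alike in cells, give the best two a mouse comparison as above before settling on wild type.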